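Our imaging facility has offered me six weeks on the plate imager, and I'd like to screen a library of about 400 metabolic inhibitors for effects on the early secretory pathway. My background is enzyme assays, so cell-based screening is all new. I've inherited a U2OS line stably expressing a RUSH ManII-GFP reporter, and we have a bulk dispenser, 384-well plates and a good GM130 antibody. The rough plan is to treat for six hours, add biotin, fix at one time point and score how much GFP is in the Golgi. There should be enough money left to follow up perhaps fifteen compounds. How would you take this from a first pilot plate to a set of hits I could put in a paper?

1. In week one, optimise density (try 2,000 cells per well) and time course with 40 µM biotin. Fix just before Golgi signal plateaus, probably around 15 to 20 minutes.
2. Score the GFP fraction within the GM130 mask. Seek Z′ above 0.5 between DMSO wells with and without biotin, and include brefeldin A.
3. In weeks two and three, screen at 1 and 10 µM twice, matching dispenser timing for biotin and fixative and avoiding edge wells. Flag cell loss and Golgi disruption.
4. Retest fifteen hits from fresh stock with dose responses, time courses, no-biotin wells and ATP measurements, since energy depletion blocks transport nonspecifically.
5. Inhibitors might slow biotin uptake or unhooking, which all RUSH cargoes share, so counterscreen with a self-aggregating FKBP cargo released by its ligand. For publication, confirm the best by endogenous cargo Endo H pulse-chase, which needs no trigger, plus an unrelated inhibitor, knockdown or metabolite rescue.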